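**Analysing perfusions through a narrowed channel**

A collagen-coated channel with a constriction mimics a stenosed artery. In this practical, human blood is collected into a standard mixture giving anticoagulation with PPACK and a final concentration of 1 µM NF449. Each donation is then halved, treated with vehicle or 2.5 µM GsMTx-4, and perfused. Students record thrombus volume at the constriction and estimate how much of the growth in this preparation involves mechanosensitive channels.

The usual analysis compares the treated sample with vehicle, and its weakness is that GsMTx-4 also dampens the platelet ATP receptor P2X1. Wherever that receptor is active, as in ordinary whole blood, the comparison can inflate the apparent role of mechanical sensing. Here, however, the collection mixture supplies the P2X1 antagonist NF449 at a fully blocking concentration. Both halves begin without P2X1 activity, leaving none for the peptide to inhibit. The usual analysis is therefore sound, and no additional treatment groups are required.

For each donation, divide the volume obtained with GsMTx-4 by the volume obtained with vehicle. Subtract this ratio from one and multiply by 100. Use the same imaging region and perfusion time for both halves, and present the individual percentages together with their mean and spread.

The answer is the GsMTx-4-sensitive percentage of thrombus volume in blood containing NF449, and the legend should say so. It estimates mechanosensitive involvement under these conditions without establishing which channel protein is responsible.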